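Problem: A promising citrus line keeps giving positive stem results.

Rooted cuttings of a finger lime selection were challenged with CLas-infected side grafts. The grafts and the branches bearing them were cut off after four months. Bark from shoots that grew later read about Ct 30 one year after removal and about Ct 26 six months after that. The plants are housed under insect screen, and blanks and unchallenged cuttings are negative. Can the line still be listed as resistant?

Check first whether any infected rootstock or inoculum graft is still attached, because that determines how to read a stem result. An attached source can keep supplying bacteria, living or dead, to a resistant shoot. Its bark may then be strongly positive all the way to the tip, and the decision has to rest on leaves, regrowth after cutback, and budwood transmission.

Diagnosis: These cuttings have their own roots, and the inoculum came off eighteen months before the latest test. Continuing import cannot explain the readings. The DNA is in shoots formed after removal, and it is increasing, which residue would not do. A drop of four cycles means roughly sixteen times as much target, assuming similar sample input and efficient amplification. The negative controls make contamination unlikely.

Action: Accept the result at face value. Record that the line supports CLas multiplication, remove it from the resistant list, and handle the plants as infected material. There is no need to hold the decision for two years of transmission testing.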